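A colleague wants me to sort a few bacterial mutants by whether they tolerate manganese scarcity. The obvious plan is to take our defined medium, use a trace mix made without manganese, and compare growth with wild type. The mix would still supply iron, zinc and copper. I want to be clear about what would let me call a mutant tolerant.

Normal growth with that mix would not convince me. With manganese, iron and zinc absent, Staphylococcus aureus ΔrsaC has a defect that a mere 1 µM iron removes. Should the reason be that some enzymes accept iron in place of manganese, the same might hold in our strains. I will omit all three, add each back singly at 1 µM, and run our mix alongside, always against wild type. Anything manganese rescues gets an independent specificity test, even if iron rescues it too. I will call nothing tolerant until I have grown it without iron.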